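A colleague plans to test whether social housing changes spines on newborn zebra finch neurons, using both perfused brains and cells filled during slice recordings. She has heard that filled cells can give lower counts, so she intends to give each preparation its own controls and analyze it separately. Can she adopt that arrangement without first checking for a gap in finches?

Yes, separation is an inexpensive precaution. In mice, three-week-old adult-born granule cells patched, filled and fixed in slices show a bit over half the perfused spine density, and bright cells are not exempt. Finch neurons could have a different gap or none, so she should not borrow a mouse correction. Moving densities between preparations would require a comparison of cells matched for age and dendritic region in both housing groups, and moving ratios would require that they agree. She should proceed as planned, with filling and fixation kept alike across groups.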